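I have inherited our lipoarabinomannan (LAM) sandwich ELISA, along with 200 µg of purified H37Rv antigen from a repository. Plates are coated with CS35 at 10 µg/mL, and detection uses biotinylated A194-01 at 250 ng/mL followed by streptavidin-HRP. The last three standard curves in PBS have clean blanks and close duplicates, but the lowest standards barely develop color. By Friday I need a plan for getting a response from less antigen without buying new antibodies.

I should deacylate the LAM with mild base before adjusting anything else. Both antibodies bind arabinan termini, many of which carry succinate or other esters that probably block binding. Extra antibody would not uncover those sites. Base removes esters and spares glycosidic bonds, so I expect saturation at roughly eight- to tenfold lower concentration.

I will mix half the stock with an equal volume of 0.5 N NaOH, hold it at 37 °C, neutralize with equimolar acid and desalt. Two hours is only a starting point, so I will also sample at 30 and 60 minutes. The other half gets premixed acid and base and identical handling. After matching recovered carbohydrate, I will dilute both twofold from 12.5 ng/mL, taking the treated series four steps further. My gain is native EC50 divided by treated EC50.

Does losing the anchor's fatty acids matter? It would if LAM had to stick to plastic, but CS35 holds it here. Earlier saturation does not establish a detection limit, so I will calculate that separately from the blank mean plus three standard deviations.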